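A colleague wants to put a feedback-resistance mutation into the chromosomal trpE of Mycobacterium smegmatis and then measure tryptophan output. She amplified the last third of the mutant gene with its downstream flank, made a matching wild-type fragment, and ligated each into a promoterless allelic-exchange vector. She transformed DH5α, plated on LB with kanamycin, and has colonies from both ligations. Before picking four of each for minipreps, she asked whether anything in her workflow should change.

Go ahead with the DH5α minipreps, and sequence the inserts to find a correct clone of each. The ordinary route suits these constructs.

The time to avoid E. coli is when a plasmid carries a complete feedback-resistant trpE behind a promoter that works there, such as hsp60. The unregulated enzyme probably drains chorismate or makes excess anthranilate, and correct clones may never appear, even on LB and without the mycobacterial partner subunit. Such ligations should be electroporated straight into the mycobacterium and checked there.

Her plasmid carries only the last third of the gene, with no promoter to drive it. It cannot make a working enzyme, so the mutation gives DH5α no reason to reject it. Skipping E. coli would also hurt her chances, because chromosomal recombination is rare and needs far more intact plasmid than a ligation supplies.

She should check the minipreps by digestion, read across each entire fragment, and prepare plenty of verified DNA. She can then carry out allelic exchange in M. smegmatis as planned.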